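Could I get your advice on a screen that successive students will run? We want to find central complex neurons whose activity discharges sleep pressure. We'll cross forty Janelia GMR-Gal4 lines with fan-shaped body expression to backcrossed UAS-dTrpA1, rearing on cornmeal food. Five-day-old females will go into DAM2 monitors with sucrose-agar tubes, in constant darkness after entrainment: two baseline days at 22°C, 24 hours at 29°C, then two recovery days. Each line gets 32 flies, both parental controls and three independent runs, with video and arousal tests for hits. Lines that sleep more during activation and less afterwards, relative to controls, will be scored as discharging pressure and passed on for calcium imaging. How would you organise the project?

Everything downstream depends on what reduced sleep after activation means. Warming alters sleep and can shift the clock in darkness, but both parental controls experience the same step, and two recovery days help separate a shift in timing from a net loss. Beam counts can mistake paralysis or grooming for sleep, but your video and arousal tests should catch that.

What shows that the same neurons produce both phases? GMR drivers commonly label the ventral nerve cord as well, and dTrpA1 activates everything labelled. If brain cells induce sleep while cord cells cause lingering wakefulness, a line would meet your criterion without discharging any pressure. It would also replicate and pass every behavioural control, since none separates those cells. That is a risk of unknown frequency, but students would inherit each false hit.

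I would keep the screen and retest candidates with and without tsh-Gal80 before scoring them, checking by GFP that it spares the brain target and clears the cord. Compare activation and recovery separately against matched controls. A drop that disappears despite comparable induced sleep probably needs the cord and should not count as rebound. Pass on only lines that retain both effects.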